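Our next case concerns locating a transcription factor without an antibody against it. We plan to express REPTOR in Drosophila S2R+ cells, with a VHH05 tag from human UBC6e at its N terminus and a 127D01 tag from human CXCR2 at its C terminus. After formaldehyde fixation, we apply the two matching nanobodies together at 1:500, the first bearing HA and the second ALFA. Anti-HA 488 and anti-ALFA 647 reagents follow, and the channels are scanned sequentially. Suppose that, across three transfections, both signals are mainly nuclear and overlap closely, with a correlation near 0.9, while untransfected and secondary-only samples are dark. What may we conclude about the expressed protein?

We may conclude that the expressed, tagged REPTOR is mainly nuclear in these cells under these conditions, and that its two ends share that distribution, as we would expect of the full-length protein.

The dark untransfected cells show that the staining depends on our construct, and the secondary-only samples exclude background from the detection reagents. Sequential scanning makes bleed-through an unlikely source of the overlap, and three transfections show that the pattern is reproducible.

We might wonder whether the signals coincide because each nanobody also binds the other's tag. That would require recognition of an unrelated peptide, since the tags come from different proteins and each nanobody binds its own short, specific sequence. We have no reason to expect this, and HA and ALFA are likewise distinct. Moreover, both tags are on the same construct, so even a cross-reacting nanobody would still be reporting where tagged REPTOR lies.

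We can therefore accept the nuclear localisation, obtained from either terminus without an antibody against REPTOR itself.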